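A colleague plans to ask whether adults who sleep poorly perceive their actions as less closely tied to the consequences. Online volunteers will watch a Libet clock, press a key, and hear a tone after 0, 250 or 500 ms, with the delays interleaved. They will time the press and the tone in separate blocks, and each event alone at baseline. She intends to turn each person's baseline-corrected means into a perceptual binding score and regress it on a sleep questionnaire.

The regression depends on what that score measures. Occasionally reporting the wrong event moves each mean inward by about the error rate times the delay, so 4% at 500 ms resembles 20 ms of binding per event. In this task, a false-report model fits about one person in five best, probably because they confuse the events, although ordinary lapses could also favor it. It can even win a pooled fit when most individuals favor causal inference. One workable approach runs as follows.

1. Plot each person's untrimmed reports at the longer delays. Compare counts near the other event with counts equally far away on the opposite side. A cluster following the other event suggests false reports, while outliers on both sides need a lapse term. A displaced main peak cannot be wholly due to rare swaps.

2. Express times relative to the press. Build each person's null model from baseline biases and variances: A ~ Normal(bA, vA) and O ~ Normal(delay + bO, vO), with densities fA and fO.

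3. Fit an error rate p, using (1 − p)fA + p·fO for press reports and the reverse for tones.

4. Fit probability-matching causal inference with a free prior c. For 100,000 simulated pairs, compute D = O − A, V = vA + vO + s² and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. Assume s = 10 ms and T = 250 ms. With probability q, predict A + D·vA/V and O − D·vO/V, and otherwise A and O. Omitting other causal-inference variants may enlarge the false-report group.

5. Compare maximum-likelihood fits by AIC within each person. Simulate parameter and model recovery with the planned delays and trial counts, including 2–4% errors.

People best fitted by false reports may also have real binding, and removing them weakens that model partly by construction. She should therefore commit now to reporting the sleep regression both with and without them.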